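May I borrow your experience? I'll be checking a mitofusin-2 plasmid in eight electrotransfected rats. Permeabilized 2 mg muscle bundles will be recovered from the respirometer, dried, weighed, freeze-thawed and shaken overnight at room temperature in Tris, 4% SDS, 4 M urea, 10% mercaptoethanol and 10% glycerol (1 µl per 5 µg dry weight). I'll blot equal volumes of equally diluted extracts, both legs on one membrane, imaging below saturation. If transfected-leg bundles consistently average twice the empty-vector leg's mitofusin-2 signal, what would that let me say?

Drying can aggregate proteins, so incomplete extraction deserves consideration. A 2 mg wet bundle leaves roughly 0.4–0.5 mg dry, receiving 80–100 µl of buffer. That supplies about ten times more SDS than protein by mass, against the 1.4-fold needed for saturation. Urea and mercaptoethanol loosen aggregates, glycerol is benign, and freeze-thawing helps penetration of already permeable fibres. Room-temperature urea causes little carbamylation, shared by both legs. Extraction would have to be consistently twice as efficient on one side to explain the result, which is unlikely.

The earlier solutions also touch the sample. Usual saponin permeabilization releases cytosol but largely spares the cholesterol-poor mitochondrial outer membrane, where mitofusin-2 is anchored. Respiration medium leaves salts, sugars and albumin on drying, potentially inflating weight by tens of percent if unrinsed. This adds scatter but should not favour one leg, and electrotransfer injury is matched by the empty-vector control.

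The result would support the conclusion that the plasmid roughly doubled mitofusin-2 protein per unit dry weight in the sampled bundles, relative to empty vector. A total-protein stain would readily confirm comparable loading. The figure averages transfected and untransfected fibres, and does not by itself establish more mitofusin-2 per mitochondrion or increased fusion.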